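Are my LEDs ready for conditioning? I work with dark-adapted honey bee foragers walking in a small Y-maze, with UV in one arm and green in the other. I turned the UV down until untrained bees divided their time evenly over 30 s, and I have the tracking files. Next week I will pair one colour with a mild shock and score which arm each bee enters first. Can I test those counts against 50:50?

Best answer: Check first entries in your files, because only about a third may go to UV.

Ignoring switching, equal time means pUV × dUV = pGreen × dGreen, where p is the fraction entering and d is their mean stay. Bees stay longer in UV, so equalising time tends to dim it until fewer enter. That explanation is unproven, but you can check retention by showing each light alone and counting departures.

Since you will score first entry, calibrate on it. Run several intensity ratios at your intended trial length, fit the fraction entering UV first against log ratio, and take the ratio giving 0.5. Confirm with fresh bees, requiring the confidence interval to fit within a margin chosen beforehand.

Also plot the fraction in each arm every second. An early green lead that reverses reveals cancelling biases. Matching on first entry is untested and should leave excess time in UV. If you need both readouts, try blue against green, or compare with measured controls given the same light exposure without shock.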